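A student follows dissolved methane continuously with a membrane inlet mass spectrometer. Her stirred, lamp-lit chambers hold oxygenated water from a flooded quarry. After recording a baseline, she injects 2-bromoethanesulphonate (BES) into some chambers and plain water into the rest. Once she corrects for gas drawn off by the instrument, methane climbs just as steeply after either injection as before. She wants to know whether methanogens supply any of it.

**1. How can an unchanged slope arise?**

The trace sums all production and consumption. BES removes a fraction e of methanogenic production M, but in illuminated, oxygenated water it can also add net production S, sometimes many times the baseline. With no drift, slope before − slope after = eM − S. The slope holds steady whenever these terms match, whether both are tiny or both substantial.

**2. Would a more precise instrument, or proof that BES inhibits these methanogens, settle the matter?**

Neither would. Even with perfect readings and e = 1, she measures only M − S. Cancellation remains an inference, but her traces cannot exclude it.

**3. What should she do next?**

She should filter water at the start and end of new runs, especially from chambers without BES, and quantify methanogen mcrA and 16S rRNA genes and transcripts. Finding none with sufficiently sensitive assays supports a minor role. Expression plus a slowdown under BES supports some role of uncertain size. Until then, she can report only that BES had no detectable net effect.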